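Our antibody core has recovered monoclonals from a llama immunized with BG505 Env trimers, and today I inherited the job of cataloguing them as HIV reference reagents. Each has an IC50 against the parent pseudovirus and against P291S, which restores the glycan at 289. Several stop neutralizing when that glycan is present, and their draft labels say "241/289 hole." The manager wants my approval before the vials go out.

First I must titrate each clone against the 241, 289 and 465 knock-ins individually, together with C3/V4 mutants. P291S also stops C3/V4 antibodies, so these labels are premature.

I'll flag anything under 50% for 100 × parent IC50 / mutant IC50. A drop at 241 that spares the C3/V4 mutants favors the hole, once imaging excludes a fusion-peptide footprint. Drops at 357–360 or 396 only mean "C3-region." Added reliance on glycans 339/392, with 241 tolerated, favors C3/V4. Added T465N sensitivity, with 241 and 289 tolerated, suggests C3/465, though that distinction remains unproven.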